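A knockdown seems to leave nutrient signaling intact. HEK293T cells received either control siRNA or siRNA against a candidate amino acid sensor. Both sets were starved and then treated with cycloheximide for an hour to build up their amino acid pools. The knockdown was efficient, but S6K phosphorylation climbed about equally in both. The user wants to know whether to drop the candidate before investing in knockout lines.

Dropping the candidate now could discard a real sensor. Besides raising amino acids, cycloheximide cuts off the supply of NPRL2, which GATOR1 needs to restrain mTORC1. Losing that restraint could bypass an upstream sensor and make both cultures look responsive. Overexpressed, tagged NPRL2 has a half-life near 15 minutes, so little might survive an hour. The endogenous subunit may be steadier, and its loss has not been proved to cause the activation.

Base the decision on a repeat without the drug. Withdraw amino acids from both cultures for 50 minutes, using dialyzed serum if needed. Return a warm, pH-neutral mixture containing glutamine to normal medium levels, leaving serum and glucose unchanged. Lyse 10 minutes later and compare each culture's phospho-T389/total S6K ratio with that of its mock-treated starved partner. A weaker response after knockdown argues for keeping the candidate.

If translation has to be inhibited, follow NPRL2, amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes against vehicle. Unless the latter two rise before NPRL2 declines, the blots describe only a response to translation inhibition.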